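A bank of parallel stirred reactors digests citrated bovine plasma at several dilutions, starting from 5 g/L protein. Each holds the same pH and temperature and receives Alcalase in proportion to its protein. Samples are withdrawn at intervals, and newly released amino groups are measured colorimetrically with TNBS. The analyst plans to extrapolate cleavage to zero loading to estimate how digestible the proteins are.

Let protein concentration be P. The stock supplies small solutes at S = cP, and dosing gives enzyme E = rP. Hence S/E = c/r at every dilution. Any suppression governed by this ratio survives extrapolation. That mechanism is unproven, but expect a shortfall of roughly a third even at 5 g/L.

We must therefore reduce c. Dialyse cold across a 14 kDa membrane until changes of distilled water remain near 1 µS/cm. This alters P, so remeasure it before setting dilutions and doses. Check the shortfall against untreated plasma at both ends of the range.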